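A plug of tissue and immune cells forms inside a short catheter implanted under a mouse's skin. Bacteria within can survive an antibiotic that works when the tube is split open, probably because little drug gets past the plug. Their survival is easily misread as tolerance.

A chemist can be similarly misled by coarse cellulose. Acid probably seeps into its compact particles too slowly to dissolve them in the customary hour, so the powder seems poorer in glucose than it is. Both observers risk attributing to the sample a shortfall in the reagent's reach.

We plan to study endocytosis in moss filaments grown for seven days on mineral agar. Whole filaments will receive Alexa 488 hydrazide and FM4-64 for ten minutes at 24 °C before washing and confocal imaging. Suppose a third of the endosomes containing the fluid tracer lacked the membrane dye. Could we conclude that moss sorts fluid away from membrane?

This inference rests on something missing after a brief exposure from outside. Wherever a covering slows entry, a blank may record only how far the reagent travelled. The moss wall lies where the plug and the packed cellulose did. If it passes one dye sooner than the other, the earliest vesicles will be single-labelled, and sorting will be overstated. That is the probable explanation for such mismatches in the alga Chara, although in moss it needs testing.

A short warm pulse alone therefore cannot establish sorting. Since cutting the cells open would destroy the process being measured, use cold to arrest endocytosis while the dyes diffuse. Load both together on ice, initially for 45 minutes, then wash cold, rewarm and confirm that the filaments recover. Compare with warm loading at matched chase times. A mismatch caused by delivery should largely vanish. If it remains, lengthen cold loading until overlap plateaus, and check detection limits before proposing sorting.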